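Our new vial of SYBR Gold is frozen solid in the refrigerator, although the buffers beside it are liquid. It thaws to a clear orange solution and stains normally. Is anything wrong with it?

No, nothing is wrong with it. SYBR Gold is supplied in DMSO, which freezes at about 18 °C, so it goes solid in the refrigerator while aqueous buffers stay liquid. Clear orange is how it should look.

Let the vial thaw fully and reach room temperature before opening, since DMSO absorbs moisture, then mix and spin it briefly. For long-term storage, keep small, tightly capped aliquots in the dark at −20 °C.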